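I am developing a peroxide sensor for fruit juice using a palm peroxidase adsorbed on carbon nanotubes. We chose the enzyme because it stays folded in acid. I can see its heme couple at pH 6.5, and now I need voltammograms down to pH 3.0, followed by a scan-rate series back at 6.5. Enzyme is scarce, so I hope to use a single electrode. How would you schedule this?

Run the scan-rate series first, and budget for losing any film that goes into acid. An enzyme that is stable in juice-strength acid may still be permanently silenced there when bound to carbon. Structural change on the surface is the likely reason, although evidence is sparse and your enzyme may be fine.

To find out, divide the remaining stock among small electrodes. Assign one to each half-unit step below 6.5, and work downward. Record its starting wave, scan in the assigned buffer, then return it to 6.5. Calculate final peak area over initial peak area, subtracting baselines and keeping the scan rate fixed. Reserve a control for the same transfers and waiting times at 6.5 throughout.

Stop when a wave collapses or recovers clearly worse than the control, which also saves enzyme. Do not reuse that electrode or quote a potential from its leftover signal. Loading more enzyme may not help, since inactive protein can still occupy the surface. If the limit lies above your juice's pH, try another electrode material and determine its limit afresh.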